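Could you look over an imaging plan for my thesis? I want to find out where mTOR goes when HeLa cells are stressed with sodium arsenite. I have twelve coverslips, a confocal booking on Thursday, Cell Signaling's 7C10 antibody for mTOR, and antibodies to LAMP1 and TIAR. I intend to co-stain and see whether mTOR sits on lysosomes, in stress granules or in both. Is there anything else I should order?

Order an mTOR antibody reported to stain stress granules. Santa Cruz sc-1549-R is a likely choice. In arsenite-treated HeLa cells, 7C10 stains late endosomes and lysosomes, while another mTOR antibody stains granules, so your present plan could miss a whole pool. A workable design uses 7C10 with LAMP1 for lysosomes and the new antibody with TIAR for granules.

Serum-starve all the coverslips overnight, give 500 µM sodium arsenite for one hour, fix in 4% paraformaldehyde and permeabilize with 0.2% Triton X-100. Then divide them between the two mTOR antibodies, which are both rabbit and cannot be distinguished by ordinary secondaries. Co-stain every coverslip for LAMP1 and TIAR.

If only one antibody stains a compartment, your answer depends on the antibody, and the negative one does not prove absence. Cross-reaction with another granule protein has not been excluded, so an mTOR knockdown is sensible if your chapter will rest on the granule signal.

Book the confocal for when you have both reagents, and write up each location with the antibody that showed it.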